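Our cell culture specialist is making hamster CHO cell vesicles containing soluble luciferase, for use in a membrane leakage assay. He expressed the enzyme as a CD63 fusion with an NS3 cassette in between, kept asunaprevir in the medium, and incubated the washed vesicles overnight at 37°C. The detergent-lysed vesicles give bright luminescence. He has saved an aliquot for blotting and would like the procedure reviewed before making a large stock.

Blocking the protease during packaging and warming afterward is the customary plan, but it leaves nearly all cargo anchored, even after 72 hours. Anchored luciferase can still glow, so brightness does not demonstrate release. He should grow the cells without asunaprevir, since cleavage appears slow enough to permit both sorting and release, then isolate at 4°C and omit the incubation. The evidence comes from Cre in 293 cells, so he should blot both CHO preparations, compare free luciferase per particle, and confirm that proteinase K digests it only with detergent.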